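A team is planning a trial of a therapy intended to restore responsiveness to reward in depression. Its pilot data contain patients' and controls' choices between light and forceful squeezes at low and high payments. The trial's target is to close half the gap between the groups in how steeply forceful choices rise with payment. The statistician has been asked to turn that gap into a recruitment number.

The recruitment number depends on what generates the gap. Suppose a fraction p squeezes hard regardless of payment, while everyone else does so with probability f(r) at reward r. The group mean is

m(r) = p + (1 − p)f(r).

Subtraction gives

m(high) − m(low) = (1 − p)[f(high) − f(low)].

Take p as one quarter in patients and one twelfth in controls. Even with identical f, the slope ratio is (3/4)/(11/12), so patients look about a fifth flatter. Each mean also exceeds f by p(1 − f), which can create a patient excess at low reward and cancel a real deficit at high reward. The pooled gap therefore blends p with f, and normal random effects need not separate them.

Estimate both. Count always-hard and always-easy responders by group, compare with Fisher's exact test, and report the same model with and without them. The threefold imbalance is not universal, so use the pilot's own counts.

Calculate sample size from both fits and prespecify the primary one, remembering that exclusion selects on the outcome. If you need n flexible patients and a quarter are inflexible, recruit n/0.75.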